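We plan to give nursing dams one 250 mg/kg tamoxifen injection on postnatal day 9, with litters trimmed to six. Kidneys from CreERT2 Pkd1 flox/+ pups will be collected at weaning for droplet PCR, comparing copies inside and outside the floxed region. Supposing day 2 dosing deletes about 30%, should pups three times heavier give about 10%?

Your estimate carries an efficiency from one age to another, correcting only for size. Development can also alter drug delivery, enzyme activity or access to a gene, so such arithmetic can miss badly. For kidney Pkd1, measured deletion falls much faster than growth predicts, for unknown reasons. Late figures are rough, but plan for 1% or less. That moves your ratio by only 0.005, against noise of 0.02–0.03, so real deletion could look like none.

Pilot day 9 at Pkd1 itself, alongside day 2 and uninduced samples. Excised DNA can survive as circles that your inside amplicon scores as undeleted, so confirm both ages with a calibrated assay for the recombined junction. At 1%, 100 ng of DNA holds about 170 deleted copies. Merge wells until you have at least 100 positives.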